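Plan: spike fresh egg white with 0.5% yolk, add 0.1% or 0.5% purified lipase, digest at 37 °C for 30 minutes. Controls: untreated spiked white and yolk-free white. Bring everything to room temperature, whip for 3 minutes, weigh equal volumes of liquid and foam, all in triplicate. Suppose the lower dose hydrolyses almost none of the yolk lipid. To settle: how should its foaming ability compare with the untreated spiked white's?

The main difference besides the enzyme is the warming, if your untreated control skips it. Heat can alter whipping, but 37 °C is well below the roughly 60 °C at which ovotransferrin, the most sensitive major white protein, unfolds. Returning everything to room temperature removes the direct effect on viscosity. Slight carbon dioxide loss or redistribution of yolk lipid over 30 minutes should matter little beside the strong inhibition from 0.5% yolk.

The lipase is also a protein that can reach the bubble surface, but 0.1% adds only about a hundredth to the protein already present, too little to outcompete the lipid. A purified preparation should bring little else, provided it isn't formulated with surfactant. Fatty acids and monoglycerides could affect the foam, but with almost no hydrolysis there will be very little of either.

I would expect the low-dose sample to foam about as poorly as the untreated spiked white, with both giving denser foam and much less expansion than yolk-free white. Both still contain roughly 0.15% intact yolk lipid. Putting the controls in the same bath is an easy way to match the handling, but warming is unlikely to produce a false rescue.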